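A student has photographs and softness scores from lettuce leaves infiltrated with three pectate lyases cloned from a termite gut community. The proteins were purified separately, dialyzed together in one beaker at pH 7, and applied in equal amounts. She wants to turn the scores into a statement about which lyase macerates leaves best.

Treat each score roughly as buffer damage plus enzymatic damage at the delivered pH. The second term can nearly vanish away from an enzyme's optimum, so low scores at pH 7 are ambiguous.

It follows that she must locate each optimum first, by following product formation at 235 nm from pH 3.8 to 10, and then dialyze in separate beakers at those optima. Doing so changes the first term, which she estimates by infiltrating each beaker's liquid opposite its enzyme. She ranks the differences. Because this reasoning is only lightly tested, she should retain pH 7 patches as a check.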